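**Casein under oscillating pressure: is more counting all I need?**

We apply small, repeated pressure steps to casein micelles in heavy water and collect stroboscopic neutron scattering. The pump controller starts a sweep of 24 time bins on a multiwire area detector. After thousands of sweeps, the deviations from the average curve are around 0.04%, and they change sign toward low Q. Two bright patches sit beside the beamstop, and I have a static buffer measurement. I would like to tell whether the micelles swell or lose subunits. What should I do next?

**Accepted answer**

Run the buffer again with the pump and the binning going. Your static measurement cannot reveal a background that changes during the sweep, and more counting would only measure that background more precisely along with your signal.

Wire detectors can carry a bin-synchronous sensitivity ripple of several parts in 10,000. Its phase differs among rows, so uniform scattering mostly hides it. Bright patches weight a few rows heavily and feed their ripple along the wires, which can reverse the sign of a small low-Q difference. It is still there after you take away the average curve.

Start by trimming those patches while watching the image. Then collect casein and buffer to similar precision, keeping the pressure program, trigger, bins, cell geometry and beamstop identical.

Leave the patches out of your normalization. Pressure really does change transmission by compressing the liquid, but you should estimate that from the compressibility and compare it with the patches, whose ripple can masquerade as the same thing.

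For each run, on a shared intensity scale, let Z(Q,k) be the intensity in bin k minus its sweep average. Evaluate C = (2/24)ΣZ cos(2πk/24) and S = (2/24)ΣZ sin(2πk/24), extending to harmonics only when the residuals call for it. **Subtract the buffer's C and S from the casein's, Q by Q.** Using just one coefficient would miss a phase difference.

To diagnose the source, display atan2(S,C) across the bright areas and look for a steady advance per row. Then average strips with and without the patches separately. Isotropic micelles should give the same curve in both.

Finally, fit each structural model to the casein's Z before buffer subtraction, allowing a background that varies smoothly with both Q and time. The subtraction assumes a reproducible detector, so count differences between the two analyses as systematic uncertainty.

I can't promise that your detector does this, since the evidence is from a single instrument. The cycled buffer will tell you, and a demonstrably negligible ripple needs no correction.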